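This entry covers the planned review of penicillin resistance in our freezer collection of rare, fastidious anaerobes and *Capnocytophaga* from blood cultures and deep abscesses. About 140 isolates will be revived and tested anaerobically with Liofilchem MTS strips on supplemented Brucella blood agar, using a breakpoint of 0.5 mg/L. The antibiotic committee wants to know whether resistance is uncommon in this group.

1. Label the strip rate a probable underestimate. In such mixed collections, strips miss about half of the penicillin resistance that agar dilution finds, and a confidence interval does not cover that bias.
2. Retest every strip-susceptible isolate by agar dilution, the accepted reference. Confirming only resistant isolates cannot reveal the misses.
3. Prepare doubling dilutions of penicillin spanning 0.5 mg/L in Brucella agar with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K. Spot about 100,000 colony-forming units per isolate, and include reference strains to verify the run.
4. Read after 48 hours anaerobically at 35 °C. Extend to 96 hours if drug-free controls grow poorly, since weak growth cannot be judged reliably.
5. Apply the same breakpoint to both methods so that their categories are comparable.
6. Never double the strip rate instead of retesting, because the gap varies by genus and may differ between laboratories.
7. Give the committee the rate after retesting, name the methods, and judge from that figure whether resistance is uncommon.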